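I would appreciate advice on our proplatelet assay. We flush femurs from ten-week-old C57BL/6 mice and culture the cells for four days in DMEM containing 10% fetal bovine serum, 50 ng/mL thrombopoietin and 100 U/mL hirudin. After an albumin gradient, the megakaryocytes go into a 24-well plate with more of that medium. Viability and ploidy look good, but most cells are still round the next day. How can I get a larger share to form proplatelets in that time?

Leave maturation as it is, but remove serum immediately after the gradient. Rinse the cells gently and resuspend them in warm, serum-free DMEM, where hirudin is optional. Proplatelets emerge almost exclusively during G1, and starvation seems to keep mature cells in that phase, whereas fresh serum encourages further cycling.

Findings differ among labs, so test both media on at least three independent preparations, keeping thrombopoietin constant. Compare the percentage of megakaryocytes with proplatelets at 24 hours, and use viability and absolute counts to rule out an apparent gain from losing round cells.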